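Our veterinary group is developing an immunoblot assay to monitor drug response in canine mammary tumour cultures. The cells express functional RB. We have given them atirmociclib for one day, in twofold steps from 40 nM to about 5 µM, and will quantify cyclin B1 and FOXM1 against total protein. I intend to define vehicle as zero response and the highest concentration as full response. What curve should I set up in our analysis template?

Cyclin B1 and FOXM1 report where cells sit in the cycle, so arrested cells can contain very little in G1 or a great deal in G2/M. At 5 µM, atirmociclib may reach CDK2 or CDK1 and shift cells toward the later arrest. Expect the signals to fall and then possibly climb partway back. Your scaling would then score middle doses above 100%.

Express each band as a fraction of vehicle, and plot replicates without imposing a sigmoid. To flag doubtful doses, collect Ki values across the CDK family from one platform and calculate IC50 = Ki × (1 + [ATP]/Km), using each kinase's Km for ATP. This is only a guide, since serum binds drug and human constants may not transfer to dogs.

Then measure DNA content, phospho-RB and growth across the series. Restrict the assay to concentrations giving G1 accumulation with reduced phospho-RB. Exclude those where G2/M rises despite blocked growth, or where RB-deficient cells respond substantially. A more selective inhibitor will help show what suppression through CDK4 looks like.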